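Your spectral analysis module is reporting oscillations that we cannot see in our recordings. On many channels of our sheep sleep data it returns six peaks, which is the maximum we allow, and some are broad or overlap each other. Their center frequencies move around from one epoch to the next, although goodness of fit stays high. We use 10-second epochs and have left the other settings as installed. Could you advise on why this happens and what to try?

Most likely the module is fitting noise as peaks. A spectrum from a single 10-second epoch is bumpy, and standard FOOOF/specparam defaults are permissive, with no minimum absolute peak height and widths up to 12 Hz. Each added peak improves goodness of fit, so a high value does not show that the oscillations are real.

I would try these changes in order:

- Smooth the input spectrum. Use Welch's method with 2-second windows and 50% overlap, then average 6 to 12 clean epochs from the same channel and sleep stage.

- Tighten peak detection. Start with min_peak_height=0.2, peak_threshold=2.5 and peak_width_limits=[1, 6], keeping the lower width at least twice your frequency resolution. Leave the maximum at six for now, so you can see whether the count falls by itself.

- Check the background shape. If the spectrum bends on log-log axes, the default straight-line model compensates with broad, overlapping peaks. In that case, use aperiodic_mode='knee'.

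- Restrict the range. About 1–40 Hz is a reasonable start, provided it avoids your filter roll-offs. Raise the lower limit if it cuts through the slow-wave peak.

- Exclude rumination. Chewing adds rhythmic artifact and broad muscle activity, usually obvious in the raw trace or EMG.

The quickest diagnostic is to average five minutes of clean NREM from one affected channel and plot the fit with your current settings. Peaks that disappear were probably noise, while broad ones that persist until you add a knee were compensating for the background. Real peaks should recur at similar frequencies in a second stretch of data.

Tune on a few animals, confirm that a channel with visible spindles keeps its spindle peak, and then fix the settings for the whole study. If you need results for every epoch, measure band power at the frequencies identified in the averages, or use an event detector for spindles.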